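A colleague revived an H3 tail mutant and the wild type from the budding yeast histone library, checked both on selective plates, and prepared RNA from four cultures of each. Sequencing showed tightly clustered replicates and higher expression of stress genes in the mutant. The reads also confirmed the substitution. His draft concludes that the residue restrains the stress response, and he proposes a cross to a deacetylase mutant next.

The draft can claim only that this library strain has altered expression. All four cultures inherit whatever the stock has acquired, so their agreement cannot exclude a secondary mutation. Nor would normalized read counts reliably reveal a doubling of every chromosome. A remade mutant might show no signature, or a stronger one.

The main revision is therefore to reconstruct the allele. He should integrate the mutant and wild-type cassettes in parallel into a haploid with one intact H3-H4 locus and one replaced by a different marker. After confirming the marker swap, PCR junctions and sequence, he should cross in the deletion of the intact locus. Several independent isolates should be checked for ploidy, frozen, and assayed for the key transcripts with and without stress. The conclusion stands if the changes reappear and follow the allele through a cross. A plasmid shuffle is faster, but copy number would make a negative result ambiguous.

Any stock used in the deacetylase cross first needs flow cytometry against haploid and diploid references. Diploidized cells still mate, and the ensuing spore death could resemble a genetic interaction.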